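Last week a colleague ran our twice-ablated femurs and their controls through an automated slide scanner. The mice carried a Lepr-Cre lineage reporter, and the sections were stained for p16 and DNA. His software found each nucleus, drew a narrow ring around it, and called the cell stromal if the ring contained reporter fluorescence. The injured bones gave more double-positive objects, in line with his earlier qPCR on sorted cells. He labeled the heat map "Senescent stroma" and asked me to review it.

These objects arise whenever a p16-positive nucleus lies next to reporter-positive cytoplasm. An adipocyte descended from Lepr-expressing stroma meets that rule, because its nucleus sits in a thin fluorescent rim. Repeated ablation produces many such cells, and they probably account for most of the map. The qPCR cannot vouch for the label, since few mature adipocytes survive dissociation and sorting.

I recommend rescanning with perilipin and LepR antibodies added. The software should divide reporter cells into adipocytes, LepR-positive stroma lacking perilipin, and a remainder. Its nuclear assignments should be checked against confocal z-stacks, because a flat scan merges neighbors.

For every animal, he should export each class's cell density, its fraction positive for p16, and its contribution to all positive reporter cells. He can then compare density and positive fraction with controls of the same sex. A larger adipocyte population with a steady positive fraction reflects a shift in composition, whereas his interpretation requires the stromal fraction to climb.

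Meanwhile, the map should read "p16-positive Lepr-lineage cells." A senescent stromal minority remains possible, and the separate counts will help him look for it.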